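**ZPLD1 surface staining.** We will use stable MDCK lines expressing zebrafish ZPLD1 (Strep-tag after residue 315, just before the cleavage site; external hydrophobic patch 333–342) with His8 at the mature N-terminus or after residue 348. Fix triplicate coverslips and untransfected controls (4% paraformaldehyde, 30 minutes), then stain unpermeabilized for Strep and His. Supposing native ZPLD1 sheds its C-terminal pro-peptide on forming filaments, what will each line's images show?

ZP-domain proteins travel to the surface as membrane-anchored precursors, with the external hydrophobic patch preventing premature assembly. Cleavage and loss of the pro-peptide carrying that patch let the mature protein polymerise. Tags upstream of the cleavage site therefore enter the filaments, while tags downstream are left behind. Without permeabilization, the antibodies report only what is exposed outside the cells.

Could His8 itself upset cleavage or assembly? It would have to disrupt the cleavage motif, the patch or the polymerising domain. The insertion after 348 lies six residues beyond the patch and roughly 30 from the cleavage site, in the stretch leading to the membrane anchor, and the N-terminal tag sits at a free end. Both leave those elements intact, so neither is likely to change the pattern.

The N-terminal His line should show extracellular filaments stained for both Strep and His, with the signals overlapping along their length in merged images.

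The line with His after 348 should show similar Strep-positive filaments that are His-negative. Any His signal should be confined to the cell surface, from uncleaved precursor or residual membrane-anchored pro-peptide, and may be faint if that fragment is cleared quickly.

Untransfected cells should show only background in both channels. The double-stained filaments in the first line confirm that the His antibody works after fixation, so the Strep-only filaments in the second reflect exclusion of the pro-peptide from the polymer.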